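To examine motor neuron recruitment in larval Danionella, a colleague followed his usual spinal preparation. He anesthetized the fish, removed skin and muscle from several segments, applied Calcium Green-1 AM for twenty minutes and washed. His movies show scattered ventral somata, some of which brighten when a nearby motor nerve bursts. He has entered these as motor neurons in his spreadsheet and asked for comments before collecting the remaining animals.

Repeat the preparation with the muscle intact, removing only skin and extending the dye bath to an hour. Some interneurons are also ventral and active during swimming, and the exposed cord may have let them load. Dissection may also have cut motor axons, the likely route for selective uptake from muscle.

He should take up 50 µg of indicator in 20 µL of Pluronic F-127:DMSO (1:4) and make a 1:50 dilution in Ringer's. After skinning both midbody flanks under tricaine, he should incubate in darkness, rinse thoroughly, immobilize with 0.1 mM α-bungarotoxin and clear the anesthetic. He can then image near 20 Hz with simultaneous nerve recording.

In young zebrafish, this can be expected to label most local motor neurons, with around 5% of labeled cells off target. The evidence is sparse, depends on a proxy dye and may not transfer to Danionella. He can test it by substituting Rhod-2 AM in animals with GFP-marked motor neurons, counting both missed and wrongly labeled cells. Until then, his spreadsheet should say "putative motor neurons."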